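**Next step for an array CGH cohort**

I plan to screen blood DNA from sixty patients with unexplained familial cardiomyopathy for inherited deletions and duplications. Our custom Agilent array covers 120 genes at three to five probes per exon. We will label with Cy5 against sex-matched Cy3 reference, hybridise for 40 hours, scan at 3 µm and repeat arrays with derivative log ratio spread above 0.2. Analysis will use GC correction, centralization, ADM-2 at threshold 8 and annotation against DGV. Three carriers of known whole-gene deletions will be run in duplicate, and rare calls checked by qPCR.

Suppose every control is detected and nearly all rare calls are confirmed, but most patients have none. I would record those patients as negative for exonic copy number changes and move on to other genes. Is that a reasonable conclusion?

An inherited copy number change must pass from blood DNA to a fluorescence ratio, and then through the calling algorithm, before it reaches qPCR. Blood is a suitable source because a germline variant should be present in essentially every nucleated cell. GC correction addresses composition-related waves, and centralization is unlikely to erase a change affecting one of 120 genes. DGV annotation loses nothing unless overlapping calls are automatically discarded.

The more serious loss occurs at calling. An ADM-2 score behaves roughly like the mean log ratio multiplied by the square root of the probe count, divided by the noise. A heterozygous deletion ideally gives a log2 ratio of minus one, whereas a duplication gives only 0.58. At the permitted spread of 0.2, a single-exon duplication covered by three to five probes would score roughly 5 to 6.5, below the threshold of 8. A three-probe deletion would score roughly 8.7, so modest signal compression could hide that too. Cleaner arrays would do better, but an array could pass quality control, record a real change and still report nothing.

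Neither check would expose this loss. Whole-gene deletions usually span dozens of probes and clear the threshold easily, so their detection says little about small events. Confirmation by qPCR shows that reported calls are real, but never examines variants that went uncalled. Mostly negative results are plausible in cardiomyopathy, yet poor sensitivity would produce the same pattern.

The results would therefore argue well against large changes, but there is a substantial risk that single-exon changes, especially duplications, would be missed. That concern is fairly secure, although the scores are approximate. Before patients are recorded as negative, known single-exon deletions and duplications should be run to establish sensitivity at realistic noise levels. The existing data should then be reanalysed at a threshold that recovers those controls, with new calls entering the planned qPCR and inadequately covered exons reported as unresolved.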